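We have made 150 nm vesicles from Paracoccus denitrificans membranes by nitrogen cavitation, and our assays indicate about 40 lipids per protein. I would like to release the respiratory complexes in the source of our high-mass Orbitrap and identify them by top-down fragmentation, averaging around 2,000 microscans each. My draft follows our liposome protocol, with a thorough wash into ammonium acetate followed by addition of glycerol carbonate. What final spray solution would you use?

Use 500 mM ammonium acetate with 5% (v/v) plain glycerol and about 300 μg/mL protein, leaving out the glycerol carbonate. That strong supercharger suits liposomes carrying up to 1,000 lipids per protein. At your ratio of 40, glycerol's mild supercharging should be enough for release. It also stabilizes crowded vesicles, whose aggregation could otherwise cut your long acquisitions short. This concentration has not been optimized, so run a glycerol-free aliquot at identical settings. Keep the glycerol if more complexes resolve without collision-cell activation and the signal lasts through all your microscans.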